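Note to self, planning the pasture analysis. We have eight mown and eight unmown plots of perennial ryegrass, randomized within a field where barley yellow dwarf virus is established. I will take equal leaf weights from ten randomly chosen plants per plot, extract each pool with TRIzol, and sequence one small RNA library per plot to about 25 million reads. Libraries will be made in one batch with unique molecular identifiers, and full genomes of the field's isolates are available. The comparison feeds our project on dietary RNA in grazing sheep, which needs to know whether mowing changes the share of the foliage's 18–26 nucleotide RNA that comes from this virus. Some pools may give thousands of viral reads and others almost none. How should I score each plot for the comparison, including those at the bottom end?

The sheep project wants a share of the foliage's small RNA, so the obvious score is viral molecules divided by all 18 to 26 nucleotide molecules. I need to see whether anything makes that misleading.

A nearly empty pool might contain no infected plants, while a rich one contains several. That tempts me to drop the low plots or score only infected ones. But sheep eat infected and healthy leaves alike, and if mowing changes how many plants are infected, that is part of the effect I want. Excluding those plots would remove it. Ten plants make a noisy sample, but random selection and equal weights keep it fair, and the noise appears in the variation between plots.

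Could a low count be a detection failure? Having the field isolates' genomes makes missed alignments unlikely. One batch limits preparation differences, and the molecular identifiers handle PCR duplication. Even assuming only five million molecules survive filtering, one count is 0.2 per million, so almost none really means a tiny share. A few stray reads from index misassignment could matter if I were calling infection or taking logarithms, but would barely move an arithmetic mean that includes plots with thousands.

Mowing might also change the plant's own small RNAs and hence the denominator. That would complicate a claim about viral load, but it legitimately changes the share in the diet. Ligation bias limits the absolute figure, though it should act similarly in both treatments.

I am confident the plain score is right. I will give each plot its deduplicated viral count per million deduplicated 18 to 26 nucleotide reads, keeping low values as measured and zeros as zeros, with no threshold or pseudocount. I will compare the eight mown and eight unmown plots by their difference in arithmetic means, with a confidence interval and a permutation test on plot labels.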